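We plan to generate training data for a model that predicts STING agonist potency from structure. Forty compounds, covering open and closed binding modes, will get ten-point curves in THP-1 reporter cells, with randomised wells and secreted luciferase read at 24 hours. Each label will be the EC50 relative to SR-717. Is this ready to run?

Your compounds are diverse, but all are judged under one inherited condition. That builds in a preference for those it suits. Lymphatic cells, for instance, look poor at making tubes in a medium designed for blood vessel cells, yet form them with different additives.

Your inherited condition is the endpoint. Slow agonists can go on gaining apparent potency after fast ones level off, so a late reading favours them, and your model could learn slowness as strength. Whether binding mode causes such delays is unproven.

So it needs an addition, because ratios can move by tens of times with readout time. Collect full curves at 8 hours too, widening the dilutions for a hundredfold shift. Compare each compound's EC50 shift with SR-717's across independent runs. Where they differ, add time points and compare STING phosphorylation onset at each compound's 8-hour EC80. Keep a separate label for each time.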